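# Maize that resists aflatoxin at 31°C can lose that resistance at 35°C

When you screen maize kernels for aflatoxin resistance at the standard 31°C, you might expect the ranking to hold at 35°C, where *Aspergillus flavus* should make no more toxin. Yet in one resistant landrace line, aflatoxin B1 rises more than fortyfold and matches that of a susceptible landrace, whose level stays flat. The line still carries somewhat less toxin than a susceptible commercial hybrid, so your choice of check matters.

This loss is known in mature kernels of one Mexican Tabloncillo accession with one local isolate at a constant 35°C. How far it extends to other lines, isolates, daily temperature cycles, fields or storage isn't established, so do not assume your lines are exempt. At 25°C and 31°C, toxin stays low in this line's intact living kernels.

The fungus does not simply make more toxin in the heat. In this line's autoclaved kernels, toxin stays abundant at 35°C but falls by about 15%. Whether heat weakens the living kernel's defenses or lets the fungus enter intact kernels more easily isn't established. A hot screen is useful either way.

Screen candidate parents at both 31°C and 35°C. For the cost of a second set of flasks, the hotter assay exposes a failure that the standard one misses. Whether it selects better parents for field or storage isn't established. Bring intact living kernels of each candidate and a susceptible check to 25% moisture, and inoculate them with a local toxigenic isolate at about 350,000 spores per gram. Incubate three 10 g flasks per entry at each temperature for five days.

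Measure the toxin itself. Sporulation on the resistant line stays low at 35°C even as toxin climbs, so spore counts miss the failure. For that line's resistance to sporulation, the usual 31°C result still holds.

Also test finalists separately at 31°C with a cut over the embryo, about 1 mm deep and 2 mm long, beside intact kernels. The cut leaves kernels viable but erases the roughly tenfold average advantage of resistant landraces, revealing a weakness that intact kernels hide. How well it predicts the effects of insect or handling damage isn't established.

For hot regions, decide on the toxin in intact kernels at 35°C. If a line stays low while the susceptible check stays high, advance it. If it rises far above its own 31°C level and toward the check's, do not rely on it as your source of aflatoxin resistance.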